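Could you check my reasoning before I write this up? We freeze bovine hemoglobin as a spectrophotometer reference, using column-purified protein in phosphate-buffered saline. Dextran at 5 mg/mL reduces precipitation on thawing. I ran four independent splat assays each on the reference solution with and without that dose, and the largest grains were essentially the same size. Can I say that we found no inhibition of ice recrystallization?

Yes, provided your uncertainty is small. I would ask for more if you were preserving intact red cells, because cells can bring out inhibition that an additive lacks alone. You would then need to compare cells with and without dextran too. Your hemoglobin is purified, so that concern does not apply.

Go ahead with the standard analysis. Divide the mean largest grain size with dextran by the control value and give a confidence interval from your four replicates. If it is narrow and includes one, report no detectable inhibition at 5 mg/mL.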